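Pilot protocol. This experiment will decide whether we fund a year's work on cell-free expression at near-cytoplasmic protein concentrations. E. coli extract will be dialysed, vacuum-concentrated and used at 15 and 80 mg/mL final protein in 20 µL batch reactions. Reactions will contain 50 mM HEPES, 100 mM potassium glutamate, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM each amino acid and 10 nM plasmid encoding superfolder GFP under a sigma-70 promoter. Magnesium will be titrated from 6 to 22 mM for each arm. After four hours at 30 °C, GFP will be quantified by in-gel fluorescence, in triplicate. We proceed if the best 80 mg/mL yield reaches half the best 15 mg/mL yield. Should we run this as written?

The comparison is meant to show whether expression tolerates high protein concentration, so the concern is anything else that changes with the amount of extract.

Dialysis removes endogenous metabolites, but vacuum concentration then enriches the dialysis salts along with the protein. Carryover could differ between arms, although the magnesium titration addresses the most sensitive ion. Damage during concentration would affect both arms if they share a stock. At the other end, superfolder GFP folds robustly and matures quickly, and a gel avoids the optical interference of dense lysate, so the readout is an unlikely source of a large error.

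The substrates are harder to dismiss. Both arms receive 80 mM creatine phosphate and the same nucleotides and amino acids, but one has over five times as much extract. Its ATPases, phosphatases and metabolic enzymes consume these supplies whether or not GFP is being made. Dialysis leaves those enzymes in place, and creatine kinase simply feeds the reserve into them. The spent creatine phosphate then accumulates as creatine and inorganic phosphate, which binds magnesium. Titrating the starting magnesium cannot replace lost fuel or correct a drift during incubation.

The dense reaction could therefore start well and stop early, while the dilute one continues for hours. That outcome is not certain, but a single four-hour measurement could not distinguish it from inhibition by high protein concentration. A pass would be informative, whereas a failure could cancel a year's work over a remediable limit of the batch format. Simply adding five times more creatine phosphate would introduce a large salt load and still more phosphate.

The pilot should not be run as written. Both concentrations should be run with continuous exchange against a large volume of feeding solution, which supplies substrates, removes phosphate and equalises salts, with the magnesium titration retained and the funding threshold applied to those yields. Final protein concentration should be measured, because osmotic water uptake could dilute the dense arm. Confidence is high that the original design leaves a failure ambiguous, though whether 80 mg/mL will pass remains open.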